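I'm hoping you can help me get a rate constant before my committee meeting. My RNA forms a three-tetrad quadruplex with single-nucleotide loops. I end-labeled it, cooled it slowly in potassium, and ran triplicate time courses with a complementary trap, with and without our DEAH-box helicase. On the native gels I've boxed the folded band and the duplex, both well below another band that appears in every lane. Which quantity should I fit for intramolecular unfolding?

Most people fit duplex/(duplex + folded), but that credits all product to the intramolecular fold. Your upper band may be intermolecular quadruplex, which could supply every bit of it while your very stable fold survives. Evidence for that pattern is limited, so test it.

Check whether lithium annealing weakens the upper band. Box every species, divide by the lane total, and plot each fraction. For the intramolecular fraction m, unfolding is 1 − m(t)/m(0). If m reproducibly falls beyond the trap-only control, fit it to c + A·exp(−kt). If it stays level, report no detectable intramolecular unfolding.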